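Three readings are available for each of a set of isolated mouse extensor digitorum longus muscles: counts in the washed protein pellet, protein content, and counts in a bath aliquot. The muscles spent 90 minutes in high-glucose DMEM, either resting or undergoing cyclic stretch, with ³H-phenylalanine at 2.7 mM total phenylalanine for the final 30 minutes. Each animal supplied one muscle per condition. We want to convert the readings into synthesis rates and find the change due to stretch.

The standard calculation divides incorporated label by precursor specific activity and time. Its weakness is that it cannot reveal a response the bath fails to support. In Krebs-Henseleit buffer, even with glucose and MEM amino acids, stretch may leave incorporation flat despite activating mTOR. These muscles were in high-glucose DMEM, which supports the response, so the standard calculation serves as it stands.

Suppose a muscle incorporates phenylalanine at a steady rate R, in nmol per mg protein per hour. After t hours, each milligram has gained R × t nmol.

The large excess of phenylalanine brings the precursor pool close to the specific activity of the bath, B, in cpm per nmol. Since 2.7 mM equals 2.7 nmol/µL, B is the aliquot's cpm divided by 2.7 times its volume in µL.

Neglecting breakdown of new protein over this short pulse, the cpm per mg protein is A = R × t × B. Hence R = A/(B × t), with t = 0.5.

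Subtract each animal's resting rate from its stretched rate, and report the mean difference with its confidence interval.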